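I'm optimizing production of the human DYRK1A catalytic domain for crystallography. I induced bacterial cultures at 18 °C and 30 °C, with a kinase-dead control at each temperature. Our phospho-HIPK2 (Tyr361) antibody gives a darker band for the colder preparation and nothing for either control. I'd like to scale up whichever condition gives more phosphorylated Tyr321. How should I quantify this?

Your darker band cannot yet be read as more phospho-Tyr321. Despite the related epitope and its history of use, that antibody also recognizes DYRK1A-Y321F made in bacteria, probably through other phosphotyrosines. Your dead controls lack those too, so they establish only tyrosine autophosphorylation. How much of the wild-type band comes from elsewhere is unknown.

1. Make Y321F, wild type and dead kinase in parallel at both temperatures.
2. Blot them together with candidate site antibodies, a general phosphotyrosine antibody and an antibody for total protein.
3. Calculate (phospho-signal minus dead-lane signal) / total DYRK1A at matched loading. Skip lanes whose total is near background.
4. Reject any candidate that detects Y321F as a Tyr321 reporter. Subtracting the mutant band won't rescue it, since the substitution may alter activity.
5. Trust a blank Y321F lane only if that protein still autophosphorylates other sites.

Compare temperatures with an antibody that passes. If none does, examine the activation-loop peptide by tandem mass spectrometry. Meanwhile, your bands do indicate that the kinase folded into an active form.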